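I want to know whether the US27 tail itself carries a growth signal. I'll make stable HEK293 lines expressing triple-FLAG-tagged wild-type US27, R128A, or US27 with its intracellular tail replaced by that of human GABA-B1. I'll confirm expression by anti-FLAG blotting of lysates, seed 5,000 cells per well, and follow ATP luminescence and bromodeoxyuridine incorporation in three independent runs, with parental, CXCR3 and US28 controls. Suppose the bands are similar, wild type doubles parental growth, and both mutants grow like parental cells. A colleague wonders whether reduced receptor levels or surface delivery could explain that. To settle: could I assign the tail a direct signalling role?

Similar lysate bands argue against a large loss of total receptor, but they count protein in every compartment. Delivery therefore matters, particularly with this donor tail. The GABA-B1 C terminus contains an RSRR endoplasmic reticulum retention signal, normally masked by coiled-coil pairing with GABA-B2, and it can confer retention on other membrane proteins. HEK293 cells supply essentially no GABA-B2 to mask it.

As rough estimates, receptor export takes an hour or a few hours, retrieval from the early Golgi takes minutes, and the growth assay lasts days. Retrieval can keep winning throughout, and stable expression is unlikely to saturate it reliably. A chimera present at 100% of wild-type abundance but exported at an illustrative 5–10% of the rate could give an identical band and no measurable growth advantage. Wild-type US27 is itself largely endosomal, but it must leave the reticulum to get there.

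R128A does not resolve this. It alters the DRY motif at the end of the third transmembrane helix, so it tests the receptor core and could have its own trafficking defect. The parental, CXCR3 and US28 controls say nothing about the chimera's location.

A direct signalling role cannot be assigned to the tail, because the chimera is probably retained and would look parental whether or not the US27 tail signals. The swap should be repeated with RSRR changed to ASAA, or with a tail lacking retention signals, and surface delivery and endosomal distribution compared with wild type by staining intact and permeabilized cells. Loss of growth despite matched localization would support a requirement for the tail. Showing that it carries the signal itself would need a gain of activity on grafting it to another receptor, or effector binding tied to growth.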